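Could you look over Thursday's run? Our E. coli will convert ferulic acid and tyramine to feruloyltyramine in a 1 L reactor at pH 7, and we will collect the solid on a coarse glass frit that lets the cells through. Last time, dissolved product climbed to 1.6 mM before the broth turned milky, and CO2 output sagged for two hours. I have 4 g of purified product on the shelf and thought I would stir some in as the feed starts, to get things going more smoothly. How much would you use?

Use none. Let the product supersaturate and nucleate by itself, then vacuum-filter the broth fresh through 16–40 µm sintered glass. Dissolved product should fall to about 0.2 mM unaided, and respiration should return within about five hours. Seeding with pure or crude product removes the concentration spike and may help recovery, but it tends to clog the filter without preventing the dip or raising the titer. The evidence is limited, so if unseeded runs ever fail, judge any seeded attempt against an unseeded control by filtration time and product recovered.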